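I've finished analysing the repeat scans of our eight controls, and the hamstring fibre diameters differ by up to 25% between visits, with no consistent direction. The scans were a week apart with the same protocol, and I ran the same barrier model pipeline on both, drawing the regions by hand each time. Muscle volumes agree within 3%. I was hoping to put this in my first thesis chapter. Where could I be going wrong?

You may be doing nothing wrong. The likeliest cause is an unstable barrier fit, which turns small diffusivity errors into large diameter changes. Compare radial diffusivity between visits at each diffusion time. Agreement within about 5% points to the first cause below, and larger differences to the others.

1. Diameter and permeability may be trading off. Fit the region-averaged signal freely, then fix free diffusivity using your group's mean ratio of fitted free to long-time axial diffusivity, probably near 0.9. Using the axial value itself tends to underestimate diameter. Bound the membrane time τ around the regional estimates, say 350 to 750 ms, and check for results at the bounds. Permeability then mostly reflects your settings, so don't interpret it.
2. Your regions may sample different tissue, even though volumes agree. Register the visits and use one mask, eroded by a voxel or two to avoid fat and tendon. Redrawing on the same scan will show how much your drawing contributes.
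3. Some images may have low SNR or twitch dropouts, especially at long diffusion times. Denoise, reject corrupted images and refit.
4. Positioning may have differed. Compare muscle shape on the anatomical images, and standardise knee angle and thigh support in future.

This still belongs in your chapter. Report the within-subject coefficient of variation and Bland-Altman limits, since 25% is only your worst case. If diameter stays unreliable, use radial diffusivity as the main outcome and present diameter repeatability as a finding.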